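One dye on the protein-binding end of a guide RNA can abolish live RNA labelling in zebrafish embryos, probably by disturbing folding or recognition. On the guide's other end, the same dye improves labelling.

In yeast screens, a few foreign residues on a protein's end can let it rescue a defect that the normal protein cannot. How is unknown. A detection tag there can do likewise, falsely confirming the hit.

In both, something added for convenience changes what its carrier does.

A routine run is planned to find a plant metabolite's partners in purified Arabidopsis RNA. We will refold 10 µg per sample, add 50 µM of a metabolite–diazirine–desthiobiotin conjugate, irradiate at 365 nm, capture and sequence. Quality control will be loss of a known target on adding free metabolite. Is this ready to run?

Desthiobiotin is our convenient addition, and like the yeast tail it may confer something new. In bacterial RNA, preinstalling it can raise background capture enough to conceal the target despite successful competition, probably through weak binding by the tag or linker. In plant RNA this is a suspicion, but we risk missing real partners. Moving the tag, as with the dye, may not cure stickiness, so change when it goes on.

1. Make a terminal alkyne probe and a matched ligand-free version.
2. Irradiate each with RNA for 15 minutes, then precipitate.
3. Click on desthiobiotin azide, allowing for about half the material to be lost.
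4. Measure the target and two unrelated transcripts by RT-qPCR beside the original conjugate. A better ratio with the alkyne would support the suspicion.
5. Sequence triplicates against the ligand-free version.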